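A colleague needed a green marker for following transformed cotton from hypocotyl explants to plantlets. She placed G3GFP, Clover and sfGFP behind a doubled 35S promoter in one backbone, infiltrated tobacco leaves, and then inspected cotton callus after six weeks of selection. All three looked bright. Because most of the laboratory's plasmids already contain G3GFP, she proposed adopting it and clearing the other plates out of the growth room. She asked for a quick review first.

Keep the plates, because the comparison has stopped before the stage that separates these proteins. Tobacco and callus show that the constructs work. During cotton somatic embryogenesis, however, G3GFP becomes pale while Clover and sfGFP remain strong. Adopting it could lead the laboratory to discard transformed embryos, or to blame a promoter that can perform well in somatic embryos four months after transformation.

Make Clover the provisional choice and regenerate several independent lines of each construct. Photograph callus, embryos of matching stage and young organs without changing the settings. At each stage, subtract the signal of comparable empty-vector tissue and divide each variant's brightness by Clover's. A ratio that declines across lines after differentiation points to the variant. If Clover dims too, look into the promoter or the tissue. Run PCR and a western blot before labeling anything untransformed or silenced.

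Why the fading occurs is unknown. The ranking rests on a single cultivar and does not exclude insertion effects, so base the final choice on her own regenerated lines.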